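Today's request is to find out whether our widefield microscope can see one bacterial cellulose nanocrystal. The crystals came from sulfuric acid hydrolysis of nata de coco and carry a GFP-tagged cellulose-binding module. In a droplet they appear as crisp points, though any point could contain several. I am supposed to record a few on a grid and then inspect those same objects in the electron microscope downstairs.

That droplet has to evaporate between my two pictures. As it does, crystals can slide and pile together, leaving my map useless. I cannot simply dry it first, because the GFP would fade badly. A little gelatin will keep them spaced, bright and stationary, and still show their outlines downstairs.

I'll blend the crystals, at 0.002 mg/mL, with the same mass of 2% gelatin to reach 1%. After 15 minutes at 45 °C and cooling to room temperature, 5 µL goes onto a Formvar/carbon finder grid. I'll wait 2 minutes, blot, and immediately photograph points in identifiable openings. When the grid has dried, I'll carry it down without washing or staining it.

I can claim a single crystal only where TEM shows one rod and its neighbors reproduce my fluorescence pattern. That check matters because residual movement is poorly characterized. Success won't tell me what fraction I detect. I'll also prepare a crystal-free gelatin blank, plus a negatively stained grid without gelatin for measuring dimensions.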